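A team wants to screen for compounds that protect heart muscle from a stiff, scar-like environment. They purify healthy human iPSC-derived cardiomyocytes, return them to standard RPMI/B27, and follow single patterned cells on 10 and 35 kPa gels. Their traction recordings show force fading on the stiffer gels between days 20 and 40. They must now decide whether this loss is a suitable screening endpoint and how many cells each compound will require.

**1. Most people would first screen for anything that prevents the decline. What could that miss?**

The medium may contribute. Glucose-fed cells are bigger and stronger initially, but tend to fade and die earlier, especially on stiff gels. Hits might merely offset a feeding effect.

**2. What should happen before screening?**

Keep cells in purification medium through replating and until day 40, without glucose recovery. Feed every two days with glucose-free RPMI 1640 plus glutamine, B27 with insulin, and 4 mM sodium DL-lactate. Because laboratories disagree about the benefit, run a glucose arm alongside at both stiffnesses to the end. If force plateaus in lactate, stiffness alone does not explain the decline, and the endpoint needs rethinking.

**3. How should the eventual screen be sized and scored?**

Divide the required final count by expected retention. About two thirds are lost even on soft gels, so keeping 30 takes roughly 90. Pilot the larger stiff-gel allowance. Score the geometric mean of each cell's day 40 to day 20 force ratio, alongside retention, since losing weak cells can resemble protection.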